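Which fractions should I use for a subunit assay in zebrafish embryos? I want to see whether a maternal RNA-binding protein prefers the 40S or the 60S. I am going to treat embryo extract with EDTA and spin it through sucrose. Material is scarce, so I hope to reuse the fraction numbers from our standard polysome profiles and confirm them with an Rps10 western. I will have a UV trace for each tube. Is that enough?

Find the subunits by their 18S and 28S rRNA in the EDTA gradient itself, and keep every fraction until you have done so.

Both of your shortcuts can mislead. Subunits split by EDTA sediment more slowly than native ones, so the old fraction numbers are not an exact guide. The western is the bigger risk. When HeLa lysate containing CHAPS and heparin is given 30 mM EDTA, RPS10 turns up near the top of the gradient and cannot be detected in the 40S peak. Magnesium loss may be enough to release it, or heparin, detergent or dilution may finish the job. That is unresolved, so omitting heparin is no guarantee. Nor is it established whether zebrafish Rps10 behaves alike, which the following will show you.

1. Divide a single extract into an untreated control and an EDTA sample, saving a little as input. With 10 mM magnesium chloride in the lysate, 30 mM EDTA works for dissociation.
2. Spin them side by side and look for the disappearance of polysomes and 80S in the treated trace.
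3. Collect right from the top. Otherwise you could throw away a released protein and never learn where it went.
4. Recover both RNA and protein from each fraction.
5. Plot 18S and 28S over the UV trace for each condition, and name the peaks accordingly.
6. Probe the complete set, plus input, for Rps10 and your candidate. Make sure the rRNA is intact and the bands are full size before calling anything released.
7. Compare Rps10 with 18S. It earns a place as a marker only if the two coincide. Apply that test to any replacement antibody too.

A candidate that follows one rRNA has evidence for association with that subunit. One that moves to the light fractions has not been shown to be a non-binder, as a real ribosomal protein can do this.

Spend some of your scarce material on the RNA, and choose the fractions from that.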